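A fly geneticist would assume that a gene is essential if RNA interference and CRISPR in body cells both leave adults immobile. Yet I read that flies inheriting no working copy can be normal. Possibly each method causes its own artifact, and the two look alike because so many insults sicken flies.

Eye imaging has something similar. Conventional optical coherence tomography detects one polarization, which collagen alters, so intact tissue can look like a gap. Neighbouring slices all confirm it, having the same detector. In both cases, the confirmation was open to the original mistake.

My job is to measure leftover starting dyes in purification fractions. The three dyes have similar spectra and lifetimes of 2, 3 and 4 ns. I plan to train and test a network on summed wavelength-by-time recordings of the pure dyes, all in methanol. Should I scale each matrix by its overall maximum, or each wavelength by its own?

My test data share the training data's assumption, so any fault in it will pass twice. The test sums are my neighbouring slices. Overall scaling preserves small spectral differences, which the network probably leans on and real mixtures may not reproduce. I could get an excellent score and still call a contaminated fraction clean.

I'll take the second way, although its advantage comes from limited spectroscopic experience and not from my reading. I'll sum the references first, drop dim channels with one fixed mask, and divide each remaining decay by its peak height, treating real fractions identically. Then I'll compare both scalings on pipetted mixtures of known composition, watching for minor dyes that vanish.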